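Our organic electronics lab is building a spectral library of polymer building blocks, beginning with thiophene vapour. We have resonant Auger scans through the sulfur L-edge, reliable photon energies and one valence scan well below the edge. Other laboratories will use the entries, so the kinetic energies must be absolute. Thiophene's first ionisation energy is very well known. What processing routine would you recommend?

Build the routine around a test of which valence envelope is best preserved on resonance. A well-known origin can dominate ordinary photoionisation yet become impossible to pick out once the nuclei have moved in the core-excited state. Automatically assigning it to the first visible peak could leave your entries too high by a vibrational spacing, typically a tenth of an eV or more.

Calibrate the below-edge scan with the known origin, and use its isolated bands as templates. At matched resolution, slide and scale each template onto its participator band in every resonant scan. Keep the band that matches most consistently and has a distinct peak. Watch its strength, as orbitals with little sulfur character may contribute weakly.

That peak belongs at a kinetic energy of hν minus its binding energy in the template. Shift the whole scan to put it there. At fixed analyser settings, these shifts should not rise and fall with the absorption.

This approach has only qualitative backing from a single molecule, so repeat the test for every compound and edge. Where no template fits, record a calibrant gas.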